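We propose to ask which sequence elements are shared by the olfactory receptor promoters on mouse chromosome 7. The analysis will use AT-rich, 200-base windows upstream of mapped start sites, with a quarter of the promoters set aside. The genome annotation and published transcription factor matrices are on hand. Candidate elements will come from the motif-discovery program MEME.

MEME will run twice, with chance DNA modeled first on surrounding sequence and then on genome-wide promoters. In mouse olfactory receptor promoters, the first setting misses the genuine homeodomain motif and the second reveals homeodomain-like ones. Both runs will be repeated after masking the dominant motif, and known motifs still missing will be sought directly with their matrices.

The genome-wide setting might also promote spurious AT-rich words. We will therefore accept an additional motif only if it outscores the same search on dinucleotide-preserving shuffles and is enriched in the set-aside promoters relative to their own shuffles.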